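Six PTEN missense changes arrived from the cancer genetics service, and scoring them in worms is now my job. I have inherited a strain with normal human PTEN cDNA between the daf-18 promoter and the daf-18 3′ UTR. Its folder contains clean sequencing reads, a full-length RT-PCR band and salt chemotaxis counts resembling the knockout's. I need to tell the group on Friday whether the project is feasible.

Saying "human PTEN doesn't work in worms" would kill a feasible project. This particular arrangement can make the right RNA without rescuing, even though a single copy of PTEN can do the job.

I need to rebuild it as native promoter, GFP::T2A, PTEN with its stop codon, unc-54 3′ UTR, and a retained, loxP-flanked neomycin resistance and pharyngeal GFP cassette. Why that works is unsettled, so I won't gamble on changing only the UTR. I'll cut just beyond the start codon, use arms of around 500 bp flanking the reading frame, and make a PTEN-free null in parallel.

Then I'll run both beside wild type on one day, with overnight gradients from 50 mM NaCl plugs, 100–200 adults per plate and 40 minutes of crawling. Each plate's score is (salt count − control count)/(salt count + control count). I want a gap from the null well beyond plate scatter. Failing that, I'll test expression with an overexpressing array. The six variants and inactive G129E go into the same layout only after the reference rescues.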